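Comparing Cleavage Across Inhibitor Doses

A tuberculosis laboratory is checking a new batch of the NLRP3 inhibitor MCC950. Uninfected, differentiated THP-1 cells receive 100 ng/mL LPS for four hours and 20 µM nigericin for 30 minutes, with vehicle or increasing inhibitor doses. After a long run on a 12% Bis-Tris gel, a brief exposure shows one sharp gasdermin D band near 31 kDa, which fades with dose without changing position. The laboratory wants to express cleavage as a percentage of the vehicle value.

A gasdermin D band near 30 kDa is identified by its alignment with the fragment produced by a known activating stimulus. This becomes important in mycobacteria-infected THP-1 cells, where two closely spaced bands can react with the same antibodies although only the upper matches the pore-forming fragment. Such samples need an LPS plus nigericin lane to show which band to measure.

Here the cells are uninfected, and LPS plus nigericin is itself the stimulus. The vehicle lane therefore already contains the canonical fragment, and the well-resolved gel shows a single band at that position across the doses. Ordinary densitometry is appropriate.

Draw equal boxes around the band in each lane of an unsaturated image, subtract local background, and divide by the corresponding actin signal. Calculate the percentage remaining as 100 × (band/actin with inhibitor) divided by (band/actin with vehicle). Plot these percentages against dose for independent cultures. Label the axis as gasdermin D cleavage, since the blot does not measure cell death.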